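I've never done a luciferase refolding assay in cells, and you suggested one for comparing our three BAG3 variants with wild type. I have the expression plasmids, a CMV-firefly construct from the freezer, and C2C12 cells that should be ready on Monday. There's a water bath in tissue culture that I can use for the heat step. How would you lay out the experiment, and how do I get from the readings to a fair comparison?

On Monday, cotransfect subconfluent cells with firefly plus empty vector, wild type or each variant (1:4, 500 ng per well, 24-well plates). Use triplicates, with one plate per timepoint.

Next day, add 20 mM HEPES and 20 µg/ml cycloheximide for 30 minutes, leaving it on to block new luciferase synthesis. Keep one plate unheated. Seal the others and heat in the bath at 43°C for 30 minutes, then lyse after 0, 1 and 3 hours at 37°C. Pilot the heating first, adjusting until 5 to 20% of activity remains.

Express readings as percentages of each construct's unheated signal, subtract its time-zero percentage, and compare recovery with wild type across three independent transfections. Blot for BAG3 too, since unequal expression can mimic a variant effect.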